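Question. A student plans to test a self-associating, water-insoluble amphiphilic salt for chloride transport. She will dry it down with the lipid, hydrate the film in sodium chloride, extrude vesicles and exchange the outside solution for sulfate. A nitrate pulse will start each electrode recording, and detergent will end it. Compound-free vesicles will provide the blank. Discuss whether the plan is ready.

Model answer. With a self-associating compound, the route into the membrane can affect apparent activity. Some salts that release chloride when added from DMSO do nothing significant from plain water. The reason is unknown and laboratories differ, so anyone dosing from water should check negatives from DMSO, the default stock solvent.

That problem requires a stock solution to be added to finished vesicles. Here the compound is already mixed with the lipid when the bilayers form, so there is no aqueous stock whose delivery could fail, and no stock solvents to compare. She should run the plan as written, subtract her blank, and report efflux with the loading and incorporation method.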